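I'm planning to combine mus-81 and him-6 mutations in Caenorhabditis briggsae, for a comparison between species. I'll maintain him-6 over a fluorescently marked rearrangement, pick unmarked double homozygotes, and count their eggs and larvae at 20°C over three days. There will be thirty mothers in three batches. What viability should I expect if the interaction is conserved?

All three batches will descend from one balanced stock. Whatever that origin contributes will recur in each, and can pass for an effect of genotype, although the scored animals lack the rearrangement.

This complicates even your benchmark. In C. elegans, these doubles give 0% viable progeny from him-6/nT1 parents, but about 15–20% when mus-81 is balanced over hT2. The latter is more credible, though the discrepancy is unexplained. Your rearrangement may be harmless, but if it behaves similarly you could mistake a stock effect for a species difference.

Expect viability below the product of the single-mutant values, without assuming zero, and use hT2-derived worms for the C. elegans comparison. If no C. briggsae eggs hatch, rebuild with another balancer, preferably over mus-81, or genotype offspring of unbalanced heterozygotes. Until then, name the rearrangement in your report and state that it may contribute.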